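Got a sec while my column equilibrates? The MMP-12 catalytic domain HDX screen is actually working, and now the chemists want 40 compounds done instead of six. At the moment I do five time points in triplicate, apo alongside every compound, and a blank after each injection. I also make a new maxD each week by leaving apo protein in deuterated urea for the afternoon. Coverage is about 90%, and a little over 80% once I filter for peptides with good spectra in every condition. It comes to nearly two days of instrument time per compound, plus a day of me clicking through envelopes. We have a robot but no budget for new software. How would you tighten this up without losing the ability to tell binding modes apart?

I'd screen all 40 at three time points in duplicate, then run the full design on one or two representatives of each binding mode. Choose the times that best separate your first six compounds (perhaps 30 seconds, 5 minutes and 1 hour), and check that those data still distinguish them when cut down.

Share one apo set and one reference inhibitor per day, and run blanks only between compounds if carryover stays below a few percent. That should give you two to three compounds daily. Match DMSO and aim for at least 95% occupancy after dilution, since partial binding can resemble a different mode.

Drop the weekly maxD, because side-by-side differences don't need it. Leave it out of your peptide filter too, since MMP-12 may digest itself in urea, costing you peptides that are fine everywhere else. If you want absolute uptake, deuterate a pepsin digest once and freeze aliquots at −80 °C. Or make the maxD with and without a tight-binding inhibitor added before the urea, and use the inhibited one for any peptides it rescues. Apo enzyme can clip itself in the robot too, so keep it cold and thaw a fresh aliquot daily.

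In your existing software, lock a list of 30 to 50 reliable peptides, one charge state each, covering the S1′ loop, zinc-binding region and the rest of the domain. Export the differences, group compounds by protection pattern, and inspect only envelopes where duplicates disagree or the pattern is new.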